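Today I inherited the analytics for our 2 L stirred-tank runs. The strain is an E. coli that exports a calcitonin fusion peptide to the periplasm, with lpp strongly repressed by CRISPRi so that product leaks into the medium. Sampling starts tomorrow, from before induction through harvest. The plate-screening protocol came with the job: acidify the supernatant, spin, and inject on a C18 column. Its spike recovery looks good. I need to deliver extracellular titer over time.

I can't assume that protocol transfers. Cells this short of Lpp shed outer membrane vesicles, which probably enclose the peptide and resist acid, so HPLC could miss nearly all of it. A spike is free peptide and never tests that extraction. Plate samples can assay correctly while reactor samples fail.

My primary assay will therefore be a gel. I'll pellet the cells and keep untreated supernatant, with no acid, filter or ultracentrifuge. I'll heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel, alongside a purified peptide series and the preinduction sample to expose comigrating host proteins.

After Coomassie staining, I'll measure only the intact band, within the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

HPLC takes over only if it matches the gel within replicate error on early, middle and late reactor samples. The evidence for this failure comes from one fusion peptide in one host, so that comparison will show whether it applies to mine.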